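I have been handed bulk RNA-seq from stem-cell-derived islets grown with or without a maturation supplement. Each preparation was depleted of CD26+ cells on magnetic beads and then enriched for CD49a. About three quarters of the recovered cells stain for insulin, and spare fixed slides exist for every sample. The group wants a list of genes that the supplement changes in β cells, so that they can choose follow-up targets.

Nothing in that sort specifically removes δ cells. They can accompany β cells, perhaps making up a sixth of the sample, so a shift in their abundance could resemble gene regulation. I will stain the spare slides for insulin, somatostatin and DAPI, since glucagon or SLC18A1 would leave δ cells unnamed. Counting several hundred cells per sample, I will divide somatostatin-only cells by all nuclei, compare conditions, and include that fraction as a covariate if replication permits. Labs disagree about this carryover, so our own counts must come before the gene list.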